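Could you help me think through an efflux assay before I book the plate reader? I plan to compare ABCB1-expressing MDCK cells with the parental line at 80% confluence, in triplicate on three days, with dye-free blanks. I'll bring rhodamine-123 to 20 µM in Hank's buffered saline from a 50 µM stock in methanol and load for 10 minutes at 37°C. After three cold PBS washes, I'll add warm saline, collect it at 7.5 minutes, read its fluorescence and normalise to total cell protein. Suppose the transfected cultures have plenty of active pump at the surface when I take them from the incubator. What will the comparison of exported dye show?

Let's start with what comes along with the dye. To reach 20 µM from a 50 µM stock, we need two parts stock in every five, so our loading solution is 40% methanol, roughly 10 M. Could that harm the cells? They generally tolerate around 1% briefly, but we are forty times higher, approaching fixative strength, for ten minutes at 37°C. We should expect permeabilised membranes, denatured proteins and loss of both ATP and the mitochondrial potential that retains rhodamine.

However active ABCB1 was in the incubator, it cannot then pump without ATP or sustain a gradient across a leaky membrane. Washing won't reverse that. Dye-free blanks won't correct it, and protein normalisation counts dead cells too.

So we will probably see similar, erratic fluorescence from both lines, reflecting residual dye leaching from dead or dying cells, with no interpretable ABCB1 difference. Before booking the reader, let's make a stock of at least 2 mM, giving 1% methanol or less, and match the solvent throughout. We should also measure starting cellular dye, since working pumps reduce loading, and compare the fraction exported with and without an inhibitor such as tariquidar.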